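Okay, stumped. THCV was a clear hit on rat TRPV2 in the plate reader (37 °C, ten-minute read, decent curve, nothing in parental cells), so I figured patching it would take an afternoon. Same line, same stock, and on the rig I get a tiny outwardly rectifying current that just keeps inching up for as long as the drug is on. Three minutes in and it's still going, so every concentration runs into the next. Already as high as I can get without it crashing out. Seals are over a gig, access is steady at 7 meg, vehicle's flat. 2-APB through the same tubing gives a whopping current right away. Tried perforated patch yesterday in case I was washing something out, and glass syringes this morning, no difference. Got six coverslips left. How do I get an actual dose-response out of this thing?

I'd prime with heat, then record at 42 °C. THCV is probably a weak, slow agonist at room temperature, whereas the plate gave it warmth, time and a sensitive dye. Priming sensitises rat TRPV2, but responses can still creep unless you also record warm. This may not transfer to THCV, so try one coverslip first.

1. Pre-run THCV through a short PTFE line. Glass syringes don't fix tubing loss, and the less greasy 2-APB doesn't test it.

2. In calcium-free, agonist-free solution at -70 mV, ramp once to about 60 °C at 5 °C/s. Look for steep activation near 55 °C.

3. Get a stable baseline at 42 °C, then apply four or more ascending concentrations, each to a plateau.

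4. Subtract that baseline and fit a Hill equation.

If it works, use three coverslips for repeats and two for identically heated vehicle and parental controls. Record one cell per coverslip, since heating primes the neighbours.

Without a fast heater, try one concentration per coverslip for ten minutes at 37 °C, top concentration first, plus a warm vehicle control, for a pilot curve. Normalise to a closing maximal 2-APB application, keeping pA/pF too, since cannabinoids can potentiate 2-APB. Warmth alone may add little, though.

If it stays tiny, measure potentiation of a brief, roughly EC10 pulse of 2-APB after a fixed THCV exposure. That gives you a potency for sensitisation. Call any EC50 apparent and state the priming, time and temperature. If the curve hasn't flattened by the solubility limit, report the responses without one.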